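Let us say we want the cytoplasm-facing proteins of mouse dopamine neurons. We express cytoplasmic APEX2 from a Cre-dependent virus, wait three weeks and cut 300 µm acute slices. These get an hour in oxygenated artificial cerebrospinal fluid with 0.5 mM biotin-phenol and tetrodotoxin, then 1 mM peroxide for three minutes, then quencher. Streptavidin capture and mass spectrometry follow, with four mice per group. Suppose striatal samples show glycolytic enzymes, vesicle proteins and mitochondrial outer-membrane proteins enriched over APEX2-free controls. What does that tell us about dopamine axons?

APEX2 uses peroxide to turn biotin-phenol into a radical that survives for roughly a millisecond or less and tags nearby exposed proteins, mainly on tyrosines. Cre restricts the enzyme to dopamine neurons. Because their cell bodies lie in the midbrain, the specific labelling we recover from striatum comes from their axons and terminals.

We might wonder whether we are also tagging organelle interiors, but these radicals cross membranes poorly. Slicing ruptures organelles mainly near the cut faces, a small part of a 300 µm slice, and broken-open axons tend to lose their soluble APEX2 during the hour of incubation. Dopamine neuron nuclei are not in the striatal sample at all. The mitochondrial proteins we found belong to the outer membrane, just where a cytoplasmic enzyme should reach, so we have no reason to reinterpret them.

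We can conclude that dopamine axons contain glycolytic enzymes, vesicles and mitochondria, with the enriched proteins accessible from the axonal cytoplasm. The vesicle proteins fit the machinery for storing, releasing and recycling transmitter, while the glycolytic enzymes and mitochondria indicate that the axons are equipped to make ATP locally to support that work. Enrichment over APEX2-free controls distinguishes these proteins from endogenously biotinylated proteins and bead background. It establishes their presence in dopamine axons, without measuring pathway activity or implying that they are more abundant there than in neighbouring cells.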